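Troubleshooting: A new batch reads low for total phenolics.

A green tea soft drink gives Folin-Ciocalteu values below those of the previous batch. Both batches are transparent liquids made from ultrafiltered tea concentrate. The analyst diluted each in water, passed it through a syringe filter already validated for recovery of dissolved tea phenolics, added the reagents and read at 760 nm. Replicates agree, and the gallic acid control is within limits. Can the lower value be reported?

Yes, report it. Filtering ahead of the reagents causes low readings when an extract is cloudy, because the discarded particles can carry material that would have produced colour. Such extracts should be reacted with their solids and filtered just before reading. These drinks, however, are transparent and made from ultrafiltered concentrate, so there are no suspended solids to lose, and the filter is known to pass their dissolved phenolics. Keep the existing preparation, calculate gallic acid equivalents from the standard curve, and record that the new batch has a lower Folin response.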